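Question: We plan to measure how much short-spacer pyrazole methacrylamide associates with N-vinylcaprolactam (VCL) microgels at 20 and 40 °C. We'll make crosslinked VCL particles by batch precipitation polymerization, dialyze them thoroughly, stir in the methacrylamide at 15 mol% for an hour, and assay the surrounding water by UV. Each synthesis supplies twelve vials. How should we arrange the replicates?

Best answer: That pairing catches the eye, because a fast, hydrophobic monomer can crowd a sluggish one out of a growing particle. Polymerized together in batch at that ratio, yours can give almost pure comonomer spheres that ignore temperature, probably because the chains become too hydrophobic for VCL.

For that to happen, though, both must be present while chains are growing. Your particles will be finished and purified before they meet the methacrylamide. Their VCL is already covalently built in, so there is no competition for it to lose.

An ordinary paired design will do. Make three independent syntheses, and divide each into six vials per temperature, with particle-free blanks alongside. Average the vials, calculate the warm-minus-cold difference in uptake for each synthesis, and report the mean and spread of those three differences.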